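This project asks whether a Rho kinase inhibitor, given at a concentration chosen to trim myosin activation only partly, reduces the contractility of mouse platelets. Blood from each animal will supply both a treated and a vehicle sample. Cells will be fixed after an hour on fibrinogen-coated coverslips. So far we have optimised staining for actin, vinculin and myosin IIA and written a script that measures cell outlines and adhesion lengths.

Partial inhibition is the deciding detail. Platelets with some myosin activity left can assemble adhesions of ordinary length around more loosely packed proteins, so our script could miss a substantial loss of force. Its outputs will be secondary, and three nanoscale endpoints will be primary.

For vinculin, we will apply DBSCAN to STORM localisations within adhesions, initially using 17 nm and 15 points, and fix the parameters after checking controls. We will report cluster area, predicted to rise, and localisations per cluster area, predicted to fall. For F-actin, we will integrate background-subtracted STED profiles across bundles and divide by full width at half maximum. For myosin IIA, we will take each cell's median STED cluster intensity at a common threshold. Both intensity measures should decrease.

Each animal's samples will share one staining and imaging session. We will sample 20 to 50 cells per condition blind and pair summaries by mouse.

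These expectations derive from sparse evidence with blebbistatin. A pilot with 3 µM blebbistatin and micropost force measurements will test whether they carry over.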